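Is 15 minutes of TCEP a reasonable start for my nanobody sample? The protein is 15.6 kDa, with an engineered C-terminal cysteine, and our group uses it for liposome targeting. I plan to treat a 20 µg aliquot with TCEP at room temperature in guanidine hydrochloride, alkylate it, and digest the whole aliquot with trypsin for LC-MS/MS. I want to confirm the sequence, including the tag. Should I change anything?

Your ordinary peptide mapping procedure is the right one.

Reduction time does need care when a nanobody is going onto maleimide liposomes. There, 15 minutes of TCEP at room temperature followed by coupling at 8 mol% maleimide can produce an unexpectedly heavy conjugate. The probable cause is that the buried disulfide opens and its cysteines collect extra PEG-lipids, although the evidence goes no further than unquantified gels of one nanobody. For that job you would shorten the reduction to 5 minutes or do it on ice.

Your whole aliquot is going into a digest, so it will never meet a maleimide lipid. You actually want the internal disulfide open. Complete reduction helps trypsin reach its sites and releases peptides that would otherwise stay linked and be missed by a routine database search. A gentler treatment could cost you coverage.

Denature and reduce fully, alkylate with iodoacetamide in the dark, and dilute or remove the guanidine before adding trypsin. Set carbamidomethylation as a fixed cysteine modification, and run the map as usual.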